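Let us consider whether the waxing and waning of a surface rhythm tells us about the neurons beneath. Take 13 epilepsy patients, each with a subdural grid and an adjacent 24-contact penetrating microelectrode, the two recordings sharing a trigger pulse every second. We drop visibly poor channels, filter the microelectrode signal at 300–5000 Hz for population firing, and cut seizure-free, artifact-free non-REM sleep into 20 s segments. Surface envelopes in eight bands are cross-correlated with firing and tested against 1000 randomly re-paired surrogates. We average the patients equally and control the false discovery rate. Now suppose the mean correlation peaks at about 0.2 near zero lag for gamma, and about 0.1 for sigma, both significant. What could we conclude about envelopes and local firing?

The first thing I'd ask is whether the two recordings could covary without any neural link. The shared trigger could do that if it leaked into both, but it would have to be large enough to explain a few percent of the variance while going unnoticed in inspected data. Timing pulses normally occupy their own channel, and if segments start on a trigger, the surrogates would retain any leakage too. A trigger-locked average would confirm this quickly.

Interictal discharges are a more credible concern, since seizure-free sleep can contain them and they change both broadband amplitude and firing. They would need to survive your screening in enough patients to carry an equally weighted mean. I would confirm that they were excluded, but ordinary sleep physiology already predicts correlations of this size: firing and gamma fall together in down states, and spindles favour up states. That shared drive is part of the relationship you are measuring. Direct leakage of action potentials into the surface signal should be small, given how steeply they attenuate with distance.

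You could conclude that surface envelopes carry modest, real information about nearby population firing in non-REM sleep, with gamma tracking it nearly simultaneously and sigma apparently more weakly. The correlations correspond to roughly 4% and 1% of shared variance, so neither is a precise moment-to-moment measure of firing. Claiming that gamma beats sigma needs a paired comparison across patients, and the result does not establish causal direction or automatically extend to healthy scalp EEG.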